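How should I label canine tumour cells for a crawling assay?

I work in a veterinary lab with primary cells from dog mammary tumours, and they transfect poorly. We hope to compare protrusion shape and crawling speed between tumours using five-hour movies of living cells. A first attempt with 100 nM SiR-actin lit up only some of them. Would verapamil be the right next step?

Best answer: I would change the probe. SiR-actin stabilises filaments, so it risks altering the protrusions you are comparing. In HeLa cells, your dose can cause blebs and aggregates over six hours, and adding verapamil can trigger blebbing within one.

Try SiR-XActin, which binds much more weakly. Give it at 0.5–1 µM for about two hours at 37°C, without verapamil, and leave it in while filming because washing removes the signal. Your dog cells may respond differently, so first check their shape and speed against solvent-only controls in transmitted light for seven hours.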